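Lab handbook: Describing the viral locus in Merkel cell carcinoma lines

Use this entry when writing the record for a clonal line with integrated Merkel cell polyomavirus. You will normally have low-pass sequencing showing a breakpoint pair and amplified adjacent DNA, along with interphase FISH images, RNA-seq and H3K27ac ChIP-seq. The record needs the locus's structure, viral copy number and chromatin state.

Divide the copies among arrangements before crediting any to the locus. A virus-only array has just two host junctions and can go unnoticed despite one breakpoint pair, one focus and matching amplification. This occurs with HPV, but its frequency here is uncertain, so check each line unless it is confirmed as single-copy. Steps 2 and 3 matter most.

1. Calculate total copies as ploidy × viral depth / baseline host depth. Repeat for the flank and subtract unamplified alleles. Surplus virus hints at another array, although equality cannot rule one out.

2. Hybridize Southern blots with a viral probe. An enzyme with no viral site exposes episomes. An enzyme with one site releases predictable junction bands from alternating repeats, and unit-length bands (about 5.4 kb for an undeleted genome) from tandem repeats or episomes. Record f = junction signal / total signal, which approximates the alternating share.

3. Comb DNA for fiber-FISH, using two probe colors for virus and flank, plus a counterstain. Classify every viral fiber until you have about a hundred. Requiring flank signal would discard the very arrays you are seeking.

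4. Count viral signals along alternating fibers. For continuous tracts, convert length with your calibration, typically 2 kb/µm, and divide by genome length. Use the highest counts because molecules break, remembering that long arrays may come from few cells. Fiber percentages are not copy percentages.

5. Compare the alternating count with f × total and with flank amplification. Use the same passage throughout, because copy numbers drift.

6. Record viral ChIP/input as an average across arrays, since silent copies dilute it. Take locus-specific evidence from junction-spanning fragments and flanks. Compare fusion transcripts with total T antigen RNA to see whether the locus explains expression.

7. List virus-only arrays as unlocated, since fibers alone cannot place them. If you skipped the structural work, state that they remain possible.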